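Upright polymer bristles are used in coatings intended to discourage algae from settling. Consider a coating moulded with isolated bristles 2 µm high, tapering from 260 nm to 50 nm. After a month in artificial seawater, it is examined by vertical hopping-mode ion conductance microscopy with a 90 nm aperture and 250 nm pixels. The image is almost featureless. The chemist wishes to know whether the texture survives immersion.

An ion conductance pipette detects a surface only if that surface obstructs enough current to reach the setpoint. Walls nearly parallel to its axis obstruct very little. Slender bristles can consequently lose their entire height in the image, although tip convolution would predict broad, full-height peaks.

Begin with the wall angle, arctan[(base width − tip width)/(2H)], where H is height. Here it is 3° from vertical, and the apex is narrower than the aperture and far below the pixel spacing. Intact and eroded coatings could therefore look alike.

To distinguish them, incline both pipette and hopping direction, for example to θ = 35° above the film. Use hops longer than H/sin θ (3.5 µm), and rotate the specimen to examine shadows of length H/tan θ (2.9 µm). Bristles initially appear as steps. Correct the slope and obtain heights from w sin θ + u cos θ, with w directed back along the pipette and u perpendicular and upward.

The limits of detection are poorly established. Confirm the settings on a fresh coating checked by electron microscopy, inspect it afterward for sideways contact damage, and determine noise on a calibration grid at the same inclination.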